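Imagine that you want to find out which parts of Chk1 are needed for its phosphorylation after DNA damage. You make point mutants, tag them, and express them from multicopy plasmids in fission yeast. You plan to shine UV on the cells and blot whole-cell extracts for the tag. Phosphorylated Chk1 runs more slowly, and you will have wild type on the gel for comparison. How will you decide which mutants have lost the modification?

You'll be tempted to pick the ones with no upper band. But a mutant can lack that band and still be phosphorylated. Multicopy D469G does exactly this after UV. Its phosphorylated form is probably too scarce to see, although it might instead be hidden by the heavy unshifted band. And your wild-type control? It tells you only that you can see wild type respond.

So believe a clear damage-induced shift, and retest any nonshifter that still has serine 345. Make plenty of extract, about ten milligrams of protein per sample, with phosphatase inhibitors. Immunoprecipitate through the tag and run two blots, one for phospho-S345 and one for the tag. Do this with and without UV, including wild type and S345A, which cannot be phosphorylated there.

Even a faint band counts if it is reproducible, induced by damage and missing from S345A. If you still see nothing, check that you recovered comparable Chk1 and that wild type responded strongly. If either check fails, repeat. If both pass, write down "no detectable S345 phosphorylation."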